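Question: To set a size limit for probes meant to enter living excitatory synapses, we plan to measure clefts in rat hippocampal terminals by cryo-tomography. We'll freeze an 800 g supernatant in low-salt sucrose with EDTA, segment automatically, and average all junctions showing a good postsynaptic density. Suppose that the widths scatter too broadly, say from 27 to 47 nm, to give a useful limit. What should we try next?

Best answer: Consider what goes into that average. Mechanical disruption leaves some structures more complete than others, and a joint that holds together in all of them may not hold the same gap. Such scatter can hide distinct populations, which further sampling will never merge.

Your supernatant contains terminals joined to sealed postsynaptic compartments, alongside others joined to open membrane patches. If the patches supply the upper end of your range, the mean overstates the room available, and you could build a probe too large for living synapses.

On the modest evidence available, expect about 40 nm for open patches under these conditions, some 30% above the intact 31 nm, and about 32 nm for sealed compartments. Differences in surviving adhesion proteins might be responsible. Tightening your density criterion is unlikely to help, as the density can look preserved in both.

So return to the same tomograms with the widths hidden. Follow each postsynaptic membrane through the slices, label it sealed, open or uncertain, and replot by class within each preparation. If this is the explanation, the open group should lie higher each time, though the groups will overlap. Take your size limit from the sealed distribution, after confirming it against intact synapses, and measure between facing membrane surfaces.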